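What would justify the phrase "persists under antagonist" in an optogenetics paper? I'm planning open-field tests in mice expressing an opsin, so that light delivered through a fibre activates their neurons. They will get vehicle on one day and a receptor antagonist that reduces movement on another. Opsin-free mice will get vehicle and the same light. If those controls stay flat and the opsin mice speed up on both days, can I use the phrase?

Your opsin-free mice never receive the antagonist, so nothing shows what a drugged animal does during light alone. Mice given the D2 blocker raclopride at 1 mg/kg walk more during pulsed green light to the ventral hippocampus even with no opsin, while undrugged opsin-free mice don't. That isn't established for every drug, colour or site, but the same behaviour in your setup could produce your pattern with the real effect completely blocked.

Check with your existing controls. Give them two drugged, tethered sessions, counterbalancing laser and no laser, and compare changes over matching minutes. If the laser produces a bigger rise or smaller decline, try shielding the fibre connections and test again. If activity climbs equally in both, you have drift, so vary light onset and keep comparisons time-matched. If nothing rises or differs and the intervals are narrow, the problem is negligible on your rig.

Then run the experiment this way:

1. Give both groups antagonist and vehicle in counterbalanced order, allowing washout. Equalise light power, timing and earlier exposure.
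2. Subtract baseline from light-on distance per minute. Percentages exaggerate gains in slowed animals.
3. Plot the controls separately for each injection, as merging them can conceal a rise.
4. For each injection, calculate the opsin mean change minus the control mean change, with a confidence interval. This treats specific and nonspecific effects as additive.
5. Compare those differences to assess weakening, which general motor suppression could also cause.
6. Use your phrase only if the drugged interval is wholly positive. A broad one crossing zero leaves the question open.

A reply asks, "Why would mice without an opsin speed up? Don't I need to know that first?"

The cause is unsettled. Visible flashes could stir a sluggish mouse, or drugged mice could simply pick up as the session passes. You don't need to know, because drugged controls experience both the same flashes and the same elapsed time. Put them on the schedule.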